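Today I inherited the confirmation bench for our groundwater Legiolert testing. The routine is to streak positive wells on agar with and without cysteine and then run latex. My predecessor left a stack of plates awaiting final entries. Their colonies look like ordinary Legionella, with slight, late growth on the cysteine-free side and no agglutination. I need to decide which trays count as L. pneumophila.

Two failed tests tempt me to reject these, but one atypical L. pneumophila strain can produce both failures. Another subculture would not help, since weak growth without cysteine can persist.

I will enter them as presumptive L. pneumophila and test the well fluid by mip qPCR, or the colonies by duplicate MALDI-MS with at least one score above 2.00. Either identification confirms them. I cannot assume the answer, because little is known about how widespread such strains are. I will reject a sample only after its other positive wells and dilutions also fail.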